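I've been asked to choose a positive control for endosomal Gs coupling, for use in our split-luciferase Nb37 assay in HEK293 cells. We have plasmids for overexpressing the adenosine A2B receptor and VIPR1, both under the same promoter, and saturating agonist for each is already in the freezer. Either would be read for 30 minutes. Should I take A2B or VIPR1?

Underdosing might make a control fail, but both agonists will be saturating. What bothers me is letting one marker certify identity in a new location. Markers often prove to be shared, and then the total overstates the thing named. In the mouse abdominal cavity, the macrophage marker CD115 also picks up apparent dendritic cells, inflating macrophage counts.

Here the extra contributor is Gq/11. It accounts for most of A2B's endosomal Nb37 response but little of VIPR1's, so A2B could reassure us while mainly reporting another pathway.

I'll take VIPR1. Because Nb37 and KB1691 also report Gq/11 activity, I'll qualify it against cells pretreated for 30 minutes with 1 µM YM-254890, keeping that Gq/11 inhibitor present throughout the read. The remaining response will be our Gs reference, and I'll drop the inhibitor only where its trace matches the DMSO control.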